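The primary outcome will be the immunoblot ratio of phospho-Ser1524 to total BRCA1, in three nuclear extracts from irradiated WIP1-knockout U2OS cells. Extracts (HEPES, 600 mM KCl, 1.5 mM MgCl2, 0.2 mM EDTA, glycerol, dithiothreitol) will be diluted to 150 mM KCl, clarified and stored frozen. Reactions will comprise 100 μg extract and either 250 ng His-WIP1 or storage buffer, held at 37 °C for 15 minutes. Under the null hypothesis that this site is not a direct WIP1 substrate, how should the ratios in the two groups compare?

A phosphatase assay demonstrates directness most cleanly with a purified substrate, where nothing else can add or remove phosphate. A nuclear extract also contains kinases and other phosphatases, so the question is whether WIP1 could lower the ratio through them.

The most obvious route is ATM, which phosphorylates Ser1524 and is itself a WIP1 substrate. If ATM kept replenishing the site in the buffer control but was switched off by added WIP1, the groups would diverge without any direct action on BRCA1. That requires substantial phosphorylation during the incubation, however. Most nucleotide is lost when nuclei are isolated, the remainder is diluted and consumed by extract ATPases, and no ATP or regenerating system is supplied. Kinase activity should therefore be negligible in both groups, leaving little for WIP1 to switch off.

Endogenous phosphatases such as PP1 and PP2A may remain active and remove some phosphate at 37 °C. They are equally present in paired aliquots, so this loss is shared. A difference would require WIP1 to activate one of them substantially towards this site within 15 minutes in diluted extract. That is not formally excluded, but there is no particular reason to expect it.

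WIP1 also needs magnesium or manganese, usually supplied at millimolar levels. A fourfold dilution with magnesium-free buffer would leave only about 0.4 mM, which could limit its activity. This does not alter the prediction under the null, although an unchanged ratio would count against direct action only if the reaction contained enough magnesium for WIP1 to dephosphorylate a known site, such as p53 Ser15.

Under the null hypothesis, the phospho-Ser1524 to total BRCA1 ratios should therefore be about equal with His-WIP1 and with storage buffer, though both may fall below that of unincubated extract. A consistent, substantial decrease with WIP1 would favour direct dephosphorylation under these conditions.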